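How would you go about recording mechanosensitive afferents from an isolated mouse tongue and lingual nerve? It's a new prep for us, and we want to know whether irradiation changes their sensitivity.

I'd adapt the skin-nerve method, with teased fibers in a two-compartment chamber. Remove the tongue with the mandible into cold oxygenated synthetic interstitial fluid, find the lingual nerve medial to the jaw, and free it as far proximally as possible before removing bone. Nerve length is the main hurdle, so practice on several untreated mice.

Pin the tongue dorsal side up, superfuse at 5 to 10 mL/min and 30 to 32°C, and lead the nerve into mineral oil for desheathing and teasing. If responses fade early, suspect a hypoxic core and use a hemitongue or trim muscle away from the nerve entry. A suction electrode works better for very short nerves.

Search the anterior two thirds, especially the tip, with a brush and blunt glass rod. Measure threshold, adaptation and conduction velocity, then apply 3 second steps from about 0.5 to 100 mN, a minute apart. Threshold shifts can hide between filament sizes, so where possible take the force at the first spike during a continuous, feedback-controlled ramp. This is borrowed from skin and may not suit rapidly adapting fibers, so pilot the range and rate in tongue, then keep them fixed. Use fine filaments for the lowest thresholds, analyzed separately. Record displacement as well as force, because irradiation can change tissue stiffness.

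Compare with shams, blinded, starting with perhaps six to eight mice per group and treating mouse as the replicate. Choose roughly one to two weeks for acute mucositis, or months for fibrosis. Include an electrical search, since probing alone misses fibers that have lost mechanical sensitivity.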